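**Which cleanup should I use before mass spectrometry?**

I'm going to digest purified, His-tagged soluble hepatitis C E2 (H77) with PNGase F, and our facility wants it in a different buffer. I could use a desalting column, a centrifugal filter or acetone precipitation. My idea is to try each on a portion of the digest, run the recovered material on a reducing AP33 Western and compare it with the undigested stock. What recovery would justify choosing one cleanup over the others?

**Best answer**

Change the readout before setting a cutoff, because that blot will make every cleanup look like a total loss. AP33 gives a band with undigested soluble H77 E2 and none with the PNGase F product. Your lanes would be empty even with perfect recovery.

This surprises people because AP33 has no requirement for a glycan. The aspartate left at position 417, next to its binding site, is a plausible culprit, but inefficient transfer is still a possibility. A stained gel avoids both issues.

1. Keep some untreated stock, and make a mock digest alongside the real one.
2. Reserve part of the finished digest before cleanup. This is your recovery reference, since it contains the same form of E2 as the outputs.
3. Divide the rest equally among the three cleanups and record the final volumes.
4. Load equivalent fractions of the reference and outputs on a reducing gel, along with the controls and a few dilutions of the reference. Stain with Coomassie. Expect E2 to move from approximately 65 to 35 kDa.
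5. Include enzyme-only samples, both before and after each cleanup. PNGase F sits near 35 kDa as well, and its recovery may differ from that of E2.
6. Where the bands overlap, subtract the corresponding enzyme-only signal. Estimate percent recovery as 100 × corrected output / corrected reference, staying within the linear range.

If you have too little material to stain, try the His tag first. Transfer two sets of untreated, mock and digested E2 from an unstained gel, then probe one with AP33 and one with anti-His. A digested band seen only by anti-His means that AP33 recognition is at fault and that you can follow the tag.

Otherwise, use the Coomassie figures and pick the cleanup with the highest recovery that meets your facility's buffer requirements.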